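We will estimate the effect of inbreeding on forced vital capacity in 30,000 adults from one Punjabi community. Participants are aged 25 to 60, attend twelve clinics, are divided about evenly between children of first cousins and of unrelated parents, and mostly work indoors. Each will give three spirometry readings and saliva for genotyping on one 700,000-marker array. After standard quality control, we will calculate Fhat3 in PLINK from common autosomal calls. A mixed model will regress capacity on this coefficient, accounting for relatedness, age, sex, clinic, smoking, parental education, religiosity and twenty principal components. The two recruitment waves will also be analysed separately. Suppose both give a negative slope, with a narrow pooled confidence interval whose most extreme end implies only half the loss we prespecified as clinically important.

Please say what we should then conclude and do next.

A small slope would mislead chiefly if something had flattened a larger one. Saliva contains bacterial DNA, and poor samples can lose heterozygous calls, while mixed samples gain them. Standard quality control removes most such samples, and the remaining error should be slight beside the roughly 0.06 difference in inbreeding expected between the two groups. To halve the slope, noise would have to contribute as much variance as inbreeding itself, which is implausible here. A Hardy-Weinberg filter could discard many good markers in so large and consanguineous a sample, but the long autozygous segments would still be amply covered by those remaining.

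Poor spirometric effort would mostly widen the interval, which is already narrow, and clinic adjustment absorbs consistent differences between instruments. Social differences between families could bias the slope either way. However, hiding an important loss would require a substantial respiratory advantage among children of cousins that survives adjustment for smoking, education, religiosity and ancestry. Nothing described suggests one, although agreement between waves cannot exclude a bias they share.

Inbreeding may also reduce height and thereby lung volume. That is part of the total effect being estimated, so leaving height out of the model is appropriate. People with severe recessive disease may have died young or never attended a clinic, which limits the finding to adults like those recruited without undermining it for them.

The conclusion should be that greater inbreeding is associated with a reproducible but small reduction in forced vital capacity, and that the data exclude an average loss of the prespecified clinical size over the range studied. A causal reading is plausible, though less certain than the association. The next step is to write up the pooled and wave-specific estimates against that threshold, with no further recruitment or analysis needed to answer this question.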